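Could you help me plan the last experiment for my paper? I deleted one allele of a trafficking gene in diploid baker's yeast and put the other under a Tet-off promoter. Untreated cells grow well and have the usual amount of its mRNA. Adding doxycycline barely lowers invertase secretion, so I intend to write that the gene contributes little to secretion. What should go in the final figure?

The figure needs secretion from wild type. With one allele gone and native regulation lost, your untreated cells could already secrete poorly despite normal mRNA and growth, leaving doxycycline little to remove.

Integrate the gene, with its own promoter and terminator, into your strain. Assay this add-back, your strain and the wild-type parent together, with and without doxycycline. Examine the untreated cultures first. If yours secretes less than the parent and the add-back restores secretion, the gene matters. Report repressed secretion relative to wild type, correcting for any drug effect on the parent.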